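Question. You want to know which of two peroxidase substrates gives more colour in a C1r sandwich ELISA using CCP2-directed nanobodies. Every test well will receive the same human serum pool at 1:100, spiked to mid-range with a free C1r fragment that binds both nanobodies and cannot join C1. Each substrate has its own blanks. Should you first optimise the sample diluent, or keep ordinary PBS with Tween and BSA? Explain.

Model answer. The sample contains a target bound to partners, and partners that cover a recognition site make a binding assay read low. Serum C1r can escape these nanobodies even at 1:100, probably because it is enclosed in the calcium-dependent C1 complex. That is why measuring total C1r with them calls for 5 mM EDTA.

To mislead, however, concealment must either differ between the groups or affect an amount that is being reported. Here no concentration is wanted, and all test wells hold one mixture. The native C1r may well go unseen, but equally for both substrates, which are added only after binding and washing. The fragment supplies enough signal to compare them.

Keep the ordinary diluent. Develop replicate wells with each substrate, subtract the matching blanks, and choose the stronger signal.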